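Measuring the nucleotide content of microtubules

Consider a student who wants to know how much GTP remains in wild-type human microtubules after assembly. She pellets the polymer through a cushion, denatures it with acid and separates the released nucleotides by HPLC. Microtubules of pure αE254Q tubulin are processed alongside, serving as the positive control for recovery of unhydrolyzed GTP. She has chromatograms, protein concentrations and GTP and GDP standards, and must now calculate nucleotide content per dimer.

Keep pure αE254Q as the control, and quantify the peaks against the standards as usual. Convert each area to moles, correct for dilution, and divide by the moles of tubulin dimer in the pellet.

The mutant does cause trouble when its polymer stands in for the shape or dynamics of the GTP cap. It elongates and nucleates too rapidly, bends, and probably shows only half the cap's expansion. For those questions, one uses about 20% Q with 80% αE254N, tuned to wild-type growth. Here the control only supplies unhydrolyzed GTP to an extraction. Pure Q retains GTP, and neither its spacing nor its growth speed enters the calculation, so a tuned blend would add nothing.

Each dimer carries one nonexchangeable GTP on α-tubulin. The fraction of exchangeable sites holding GTP is therefore (GTP − GDP)/(GTP + GDP), using molar amounts and assuming both sites are filled. This should approach one for the control and zero for mature wild-type polymer. Check that total nucleotide is near two per dimer. A larger value suggests carryover from the assembly buffer, while substantial GDP in the control suggests breakdown during handling.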